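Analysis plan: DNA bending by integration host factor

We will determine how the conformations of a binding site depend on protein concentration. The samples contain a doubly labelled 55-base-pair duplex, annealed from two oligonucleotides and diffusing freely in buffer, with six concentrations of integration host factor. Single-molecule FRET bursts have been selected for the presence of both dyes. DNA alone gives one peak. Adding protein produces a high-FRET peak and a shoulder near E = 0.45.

All three populations will be fitted with free areas. A middle component warrants a fixed background area when it requires both protein and a DNA origami carrier and persists across conditions. These samples contain no origami, so that background cannot explain the shoulder, and fixing its area could conceal a real concentration dependence.

We will fit three Gaussians, inspect the residuals and plot each fraction, A_i/(A_low + A_middle + A_high), against concentration. The shoulder will be reported as a protein-dependent FRET population, with partial bending, dye effects and fast exchange as possible explanations.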